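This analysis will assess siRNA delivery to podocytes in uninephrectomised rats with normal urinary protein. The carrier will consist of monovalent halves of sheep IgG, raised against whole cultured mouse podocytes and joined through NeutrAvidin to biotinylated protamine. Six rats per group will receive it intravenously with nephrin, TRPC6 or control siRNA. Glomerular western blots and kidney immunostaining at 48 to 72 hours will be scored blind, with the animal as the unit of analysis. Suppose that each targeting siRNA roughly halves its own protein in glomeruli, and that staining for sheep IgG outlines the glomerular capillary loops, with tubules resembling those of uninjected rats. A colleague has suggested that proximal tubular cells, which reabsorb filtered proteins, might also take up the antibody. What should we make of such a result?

Let's start with what could reach the tubules. An antibody half plus NeutrAvidin is roughly 135 kDa before we add any cargo, and these rats have an intact filter, so little should enter the urine. Small fragments could be reabsorbed and degraded before 48 hours, which means we cannot exclude early uptake. Substantial persistent uptake, however, should give granular proximal tubular staining above that of uninjected rats, and we see none. Minor uptake would not explain glomerular knockdown anyway.

Next we ask what else differs between the groups. An antibody against whole podocytes might itself lower their proteins, but control siRNA animals receive the same carrier, so that effect should cancel. Each siRNA lowering its own target also favours silencing.

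Could the loop staining be endothelium or basement membrane? Light microscopy cannot readily separate these from podocytes, and TRPC6 occurs in other glomerular cells. Nephrin, though, is podocyte-specific within the glomerulus, so its fall places active siRNA in the right cells.

We should read this as functional delivery to podocytes, with roughly 50% knockdown and no detectable tubular accumulation at 48 to 72 hours. Our colleague's suggestion does not change that conclusion, although claiming exclusive delivery would require earlier sampling and other organs.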